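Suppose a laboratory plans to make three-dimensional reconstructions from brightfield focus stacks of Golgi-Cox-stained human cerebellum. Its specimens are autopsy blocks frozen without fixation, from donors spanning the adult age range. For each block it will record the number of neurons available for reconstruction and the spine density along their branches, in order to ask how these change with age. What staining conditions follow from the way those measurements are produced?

Begin with what a focus stack records. A neuron appears only if deposit has formed in it, so the visible count equals the number present multiplied by the fraction stained. A spine is counted only if it too has filled. Finer optical steps increase neither fraction.

Next, consider what controls these fractions. In this material, a month at room temperature stains about a quarter as many neurons as a month near 0 °C. The same yield of cells would therefore take about four times as much tissue. At 37 °C, so few spines fill that a spiny branch can look bare. Autolysis is a candidate explanation, since thawed brain breaks down quickly in warm saline, but the stain is itself a fixative and temperature could act on deposit formation instead.

Now consider the usual quality check, which is to look for long dendrites. Maximum visible reach moves in the opposite direction, being about 15% shorter in the cold than at room temperature and 30% shorter than at 37 °C. Judging by reach thus favors the conditions that hide cells and spines.

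Two further facts set the details. A temperature of 4 °C gives about a fifth fewer neurons than ice water, so a refrigerator alone falls short. Fifteen days gives a similar neuron count to thirty but fewer spines and branches, so the full month is needed.

The procedure follows.

1. Thaw each block and trim it to 3 mm slabs.
2. Immerse these in 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride, treating the solution as toxic.
3. Hold the jar in an ice-water bath, away from light.
4. Exchange the solution on days 1, 8, 15, 22 and 28.
5. Take the slabs out on day 30.

Because the question about age rests on cells and spines, the laboratory should accept the shorter reach and impregnate every block in ice water.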